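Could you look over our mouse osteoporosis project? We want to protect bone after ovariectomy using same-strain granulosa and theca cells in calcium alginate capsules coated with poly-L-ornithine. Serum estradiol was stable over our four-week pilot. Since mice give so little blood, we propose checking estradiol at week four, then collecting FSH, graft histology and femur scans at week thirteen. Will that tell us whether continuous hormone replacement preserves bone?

That schedule cannot show that replacement was continuous. In rats, coated calcium capsules in the omentum can lose some estradiol output from roughly day 40-60, despite steady progesterone, suppressed gonadotropins and healthy cells. Findings vary among laboratories for unexplained reasons, and uncoated subcutaneous beads can last 12 weeks. You will have to establish what happens in mice.

1. Make weekly estradiol through day 90 your priority, using staggered groups if blood limits require it. Add progesterone, FSH and LH as volume allows.

2. Add otherwise identical strontium-gelled capsules after piloting integrity, viability and secretion. This remedy is promising but little tested.

3. Include ovary-intact mice and ovariectomized empty-capsule controls for each crosslinker, because strontium itself affects bone.

4. Calculate the retained fraction, R = (T90 − C90)/(T30 − C30), where T and C are mean estradiol in treated and empty-capsule mice on those days. Stable output gives about one.

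5. Check early and late explants with von Kossa stain.

Should estradiol alone decline, consider the gel before luteinization, especially if mineral and hormone loss appear only with calcium. Decline with both gels, or rising progesterone, calls for checking cell survival, oxygenation and luteinization.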